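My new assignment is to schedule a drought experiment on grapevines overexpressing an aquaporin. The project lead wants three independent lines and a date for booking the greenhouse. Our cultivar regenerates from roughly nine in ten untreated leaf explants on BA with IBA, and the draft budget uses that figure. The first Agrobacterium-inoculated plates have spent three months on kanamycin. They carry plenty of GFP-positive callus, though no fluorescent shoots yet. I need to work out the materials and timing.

I cannot book anything until I have a medium that makes transgenic shoots. The budget figure describes uninfected tissue, and selected cells may need different hormones. Lasting fluorescence shows that DNA is getting in, so I should change the auxin before infecting harder. Simply raising IBA may do nothing.

1. I will retain our basal medium and explant type, starting at OD600 0.8 with 72 hours of co-cultivation and watching for necrosis.
2. The crucial step is to compare IAA and IBA on inoculated explants, each at 0.1–0.5 mg/L in 0.1 steps, crossed with BA at 1.5, 2.0, 2.5 and 3.0 mg/L. Wider steps could miss the response. If leaves are scarce, I will use 2.5 BA with 0.4 IAA, neighboring doses and a small original-medium control. That optimum rests on few shoots from one cultivar, so the neighbors matter.
3. A 95% chance of one success takes about 3/p explants, or 150 at 2%. Each treatment gets at least four plates, spread across infection batches.
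4. Explants keep their assigned hormones from preculture through shoot formation. After co-cultivation I will wash with timentin, culture on 150 mg/L timentin and 50 mg/L kanamycin, and transfer fortnightly. Uninoculated controls must be suppressed.
5. The winner will give the most independent GFP-positive shoots per inoculated explant.
6. Buds get two dark weeks and about four light weeks to form. Stunted ones stay on the explant for about five more weeks in darkness, then root under selection with 0.05 mg/L naphthaleneacetic acid.
7. Only plants passing transgene PCR, a negative vir PCR and Southern blotting count as lines. I will list fluorescent buds separately.

Most shoots may never become plants, so I will budget for 2% recovery at best, and probably well below that. I will set the greenhouse date once three confirmed lines are ready to multiply.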